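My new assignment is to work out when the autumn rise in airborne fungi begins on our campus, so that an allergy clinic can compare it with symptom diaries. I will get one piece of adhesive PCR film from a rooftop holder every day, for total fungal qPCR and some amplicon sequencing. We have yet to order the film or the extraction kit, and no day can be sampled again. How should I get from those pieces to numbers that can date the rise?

The obvious route is to soak off the spores in acetone or ethanol, bin the film and extract the dried residue, but that can wipe out the qPCR signal altogether. The cause isn't known. For me, it could turn spore-filled days into zeros and make the season seem late or absent. I'll bead-beat the film itself, which is less work and can recover about as much as extracting bare spores.

That settles the order: Bio-Rad Microseal 'B', MSB1001B, and PowerSoil Pro. I won't accept a cheaper seal untested just because it comes out of the beater in one piece. Other PCR films can yield less in the field, and carbon tape can shed its glue and give nothing.

My daily routine will be to fold a 3 × 1 cm piece gently in half, with contact only at the edges, and drop it into a bead tube holding 800 µL of kit lysis solution. It gets two rounds at 4.5 m/s, each of three 45-second cycles with 15-second breaks, and ice after each round. The rest follows the kit, ending in 36 µL of C6.

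There isn't much data behind either the loss or the recovery, so I need a rehearsal. I'll dry roughly 10,000 spores onto each of three pieces and set them against three film-free doses, with an unexposed film as a blank. I'll also add known DNA to an aliquot of each extract, then dilute or clean and retest any that run late. I want recovery within about twofold, and I want it again at the low loads likely before the rise.

Even then, comparable recovery is known only for Aspergillus and Talaromyces dried from liquid. Outdoor deposits do give sequenceable DNA, but at an unknown recovery, so my curve will show recovered DNA. Days below about 100 spores per piece may read blank, as may an occasional heavier day. I'll therefore date the onset from a sustained increase.

If the rehearsal gives low yields without inhibition, I'll alter the adhesive or lysis conditions. Otherwise, I'll start the series with direct beating.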